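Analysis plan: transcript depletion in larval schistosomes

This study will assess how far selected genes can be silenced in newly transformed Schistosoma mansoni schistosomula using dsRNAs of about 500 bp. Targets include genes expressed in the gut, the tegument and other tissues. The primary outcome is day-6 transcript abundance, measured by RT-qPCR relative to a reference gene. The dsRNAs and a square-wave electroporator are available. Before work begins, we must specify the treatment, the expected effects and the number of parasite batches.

Deliver the dsRNA by continuous soaking, without electroporation. Silencing at this stage depends mainly on dsRNA remaining in the medium, probably because the gut starts ingesting it soon after transformation. A pulse followed by washing can be expected to remove only 0–15% of a gut transcript and about half of a tegument transcript. Published electroporation effects will inform planning only after we check whether dsRNA was carried into culture.

**Treatment.** About 400 worms will spend six days in 1 ml of Basch Medium 169 with 5% serum and 30 µg/ml dsRNA. RPMI is excluded because survival is poor. Higher doses are unlikely to help and can be toxic, so none will exceed 90 µg/ml.

**Expected effects.** We anticipate over 75% knockdown in gut and tegument, and 40–75% elsewhere. Every gene will be piloted.

**Delivery check.** These expectations rest on limited evidence, the tissue dependence is unproven, and findings differ among laboratories. The pilot will therefore compare soaking alone, pulsing then soaking, pulsing then washing, and pulsing before dsRNA addition, each with an irrelevant-dsRNA control. The washed arm estimates the pulse's own contribution. Any extension to siRNA, older worms or different pulse settings will require a new comparison.

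**Replication.** Pilot fractional knockdown k will be converted to cycles as d = −log2(1 − k). For 80% power at two-sided 5% significance, we will use roughly 8(s/d)² + 2 independent batches, where s is the standard deviation of paired ΔCt differences. At s = 0.5, a 75% reduction needs three or four batches, while 15% needs nearly forty. Weak knockdown will prompt a review of delivery before any increase in replication.

**Validation.** Primers will lie outside the dsRNA region, since residual template DNA can conceal silencing. We will also measure untargeted transcripts and protein activity, because silenced worms may look normal.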